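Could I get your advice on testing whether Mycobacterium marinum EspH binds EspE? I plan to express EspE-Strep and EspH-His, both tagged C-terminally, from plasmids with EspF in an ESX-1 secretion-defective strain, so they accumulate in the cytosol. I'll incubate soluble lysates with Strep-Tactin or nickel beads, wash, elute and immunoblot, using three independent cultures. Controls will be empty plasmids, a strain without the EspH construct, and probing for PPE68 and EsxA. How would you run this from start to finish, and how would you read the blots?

The tags could obstruct binding, but they would have to mask the interface or misfold most of the protein. Both are small, and any effect on export is irrelevant in this strain, so the concern mainly qualifies a negative result. Nonspecific bead binding is the likelier nuisance. The strain lacking the EspH construct controls for it on nickel, and EspH-His with untagged EspE would do so on Strep-Tactin.

Grow the cultures to mid-log phase, disrupt them cold in buffered saline with EDTA-free protease inhibitors, and clear by high-speed centrifugation. Save input, then incubate equal amounts of protein with each resin for about an hour at 4 °C. Wash about five times, including roughly 20 mM imidazole for nickel. Elute with desthiobiotin or about 250 mM imidazole, respectively. Blot input, final wash and eluate for both tags, PPE68 and EsxA.

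The plan should work. Binding is indicated by EspH-His eluting with EspE-Strep and the reverse, while control eluates lack the partner and PPE68 and EsxA remain unbound. Check that control inputs contain comparable partner protein. This result shows specific association, although EspF or another protein could bridge it. Bait recovery without an available partner means no stable complex was detected.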